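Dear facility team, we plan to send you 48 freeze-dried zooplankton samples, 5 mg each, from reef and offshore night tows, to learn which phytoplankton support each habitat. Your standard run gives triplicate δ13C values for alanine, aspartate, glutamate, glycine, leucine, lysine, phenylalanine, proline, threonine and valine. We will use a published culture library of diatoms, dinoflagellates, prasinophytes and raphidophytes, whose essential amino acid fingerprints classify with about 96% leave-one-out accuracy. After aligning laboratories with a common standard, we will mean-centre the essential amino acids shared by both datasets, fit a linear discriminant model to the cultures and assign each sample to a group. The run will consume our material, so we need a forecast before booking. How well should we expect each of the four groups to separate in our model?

We would like to carry over the 96%, but it belongs to the amino acids used to obtain it. Of the ten in the standard run, only leucine, lysine, phenylalanine, threonine and valine are essential. Isoleucine is absent, although it is a common component of these fingerprints. If the library uses isoleucine and lacks lysine, we would share just four.

Would four be too few? Mean-centring costs one dimension, leaving 4 − 1 = 3, which is enough in principle to separate four groups. However, having enough axes does not mean we have kept the informative ones. If two groups differ mainly in isoleucine, they could merge while the others stay distinct. Correlated differences in the remaining amino acids might rescue them, but the overall accuracy cannot tell us that.

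Could we recover the loss elsewhere? Triplicates improve precision and the common standard addresses laboratory offsets, but neither supplies a missing variable. The five nonessential amino acids are poor substitutes because zooplankton remake them. Trophic alteration of the essential ones is a small concern, since their carbon skeletons pass largely intact from food to consumer.

Could the zooplankton themselves improve the separation? They cannot, because the model is fitted only to cultures. It will assign every sample to something, even one with a mixed diet, so confident assignments would not validate it. Fortunately, this also means we can get our forecast without consuming any material.

We should therefore hold the booking and refit the library using only the shared essential amino acids, re-centred on that subset, then read the leave-one-out confusion matrix group by group. If groups we need become confused, we should arrange measurement of the missing amino acid before sending samples. We expect useful but uneven separation, with a real risk that at least one pair overlaps. We can be confident that 96% is not yet our forecast, but we cannot reliably rank the four groups until we refit.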